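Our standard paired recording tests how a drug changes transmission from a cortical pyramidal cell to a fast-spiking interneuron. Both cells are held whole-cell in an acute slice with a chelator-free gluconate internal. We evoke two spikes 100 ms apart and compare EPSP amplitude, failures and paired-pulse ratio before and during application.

1. Log both break-in times. Presynaptic dialysis can raise release even without chelator. In rat layer 5A at room temperature, expect EPSPs to nearly double over 20–30 minutes, enough to hide inhibition.

2. Record untreated pairs for 50 minutes, stimulating every 7–10 seconds. Repeat for each age and connection, since the equivalent layer 2/3 synapse stays stable.

3. Normalise five-sweep averages to the final ten minutes to find the plateau. Growth with fewer failures and a lower paired-pulse ratio (mean EPSP2/mean EPSP1) suggests increased release.

4. Replace one partner at a time, because postsynaptic changes can mimic those signs. Hold the interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. Separately, do the reverse. Whichever replacement restarts the growth marks the likely source.

5. Time the baseline from that cell's break-in. In layer 5A, allow 30 minutes of pyramidal dialysis, then require 50–100 flat sweeps. Reject access resistance changes above 15%, which distort amplitudes.

6. Report early and plateau values separately, matching dialysis times between groups. Early values probably better reflect the intact synapse.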